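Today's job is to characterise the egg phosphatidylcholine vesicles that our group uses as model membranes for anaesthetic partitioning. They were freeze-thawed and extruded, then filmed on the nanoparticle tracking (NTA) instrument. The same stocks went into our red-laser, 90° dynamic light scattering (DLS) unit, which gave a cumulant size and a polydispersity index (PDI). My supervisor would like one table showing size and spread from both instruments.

What belongs in the NTA columns? I could convert to intensity with a thin-shell model so that the headings match, but the table would then flatter our vesicles. Conversion tends to put the relative variance some 40% under the PDI, probably by muting both tails, and does little to align the diameters. The number weighting stays.

I need an iterative maximum-likelihood fit, begun from a uniform distribution and ended once chi-squared for the mean squared displacement histogram moves by under 1%. From its counts Nᵢ at diameters dᵢ, I get pᵢ = Nᵢ/ΣNᵢ. Then m = Σpᵢdᵢ goes beside the cumulant size, and RV = Σpᵢ(dᵢ − m)²/m² goes beside the PDI, with replicates shown and weightings labelled. Any claim of uniformity must draw on both widths.

Widths about 0.05 apart would not worry me, nor would an NTA mean up to a fifth smaller, or more for broad stocks. These are empirical guides with a narrow basis, so for a different kind of particle I would try both weightings against DLS on several stocks.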